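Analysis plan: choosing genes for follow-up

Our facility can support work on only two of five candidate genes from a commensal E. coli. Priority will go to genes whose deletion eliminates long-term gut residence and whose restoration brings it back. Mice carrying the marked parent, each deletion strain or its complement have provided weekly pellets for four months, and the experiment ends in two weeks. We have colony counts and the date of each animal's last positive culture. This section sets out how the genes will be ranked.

Rank the genes only after plating proximal small intestinal, ileal, cecal and colonic contents separately at necropsy, including those of every fecal-negative mouse. Compare CFU/g and the fraction of positive animals within each segment, and report detection limits.

Last-positive dates could select the wrong genes because they measure shedding. A mutant missing from pellets for two or three months may still occupy part of the gut, and an apparently failed complement may reach parental loads internally. Evidence for this is narrow, so check each mouse's segments against its final pellet before declaring any gene necessary for residence.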